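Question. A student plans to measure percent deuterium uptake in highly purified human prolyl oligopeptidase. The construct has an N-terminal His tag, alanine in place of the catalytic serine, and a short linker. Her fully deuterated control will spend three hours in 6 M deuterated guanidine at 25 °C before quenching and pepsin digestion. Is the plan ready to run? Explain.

Model answer. A long incubation gives any reactive component time to alter the sample. Secreted myeloperoxidase, for example, is inactivated by peroxide while it sits in culture medium. Active prolyl oligopeptidase can cleave itself even in 6 M guanidine, despite favouring short substrates, and lose peptides containing proline and alanine. It needs an inhibited control, plus an uninhibited one because covalent inhibitors can conceal the catalytic peptide.

Self-cleavage requires a working active site, however, and this construct lacks the serine that attacks the peptide bond.

The plan is therefore ready, with one control and no inhibitor. She should include reductant, match the deuterium fraction of her labelling reactions, and quench and analyse the control exactly like her samples.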